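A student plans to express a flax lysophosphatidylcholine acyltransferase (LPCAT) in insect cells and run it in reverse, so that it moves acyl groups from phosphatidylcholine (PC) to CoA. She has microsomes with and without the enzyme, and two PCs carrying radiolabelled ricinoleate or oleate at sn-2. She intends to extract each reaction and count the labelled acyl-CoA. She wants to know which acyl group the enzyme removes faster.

**Question 1. Why might her readout give the wrong ranking?**

It misses any product that ends up as free fatty acid, which enters the chloroform while acyl-CoA stays with the aqueous phase and protein. With Arabidopsis LPCAT2 in yeast microsomes, nearly all released ricinoleate appears as free acid, even with an unlabelled oleoyl-CoA trap, whereas oleate is recovered mainly as acyl-CoA. Ricinoleate then looks barely used, although it leaves PC several times faster.

**Question 2. What should she do?**

She should measure both products and see whether including the free acid changes her answer.

1. Deliver an equimolar mixture of the labelled PCs, 9 nmol in total, in benzene to freeze-dried microsomes (43 µg protein). Treat the control microsomes identically.
2. Starting from the conditions used for yeast, add 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for an hour at 30 °C.
3. Extract with acetic acid and chloroform/methanol, keeping both phases.
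4. Separate the chloroform phase by thin-layer chromatography and count each free acid.
5. Wash the aqueous phase and protein with chloroform. Saponify, acidify, extract, separate and count their fatty acids to obtain the acyl-CoA values.
6. Subtract the control values. Calculate the ricinoleate-to-oleate ratio from acyl-CoA alone, and again from acyl-CoA plus free acid.

**Question 3. Is this sure to change her result?**

No. The split is known in yeast, where host thioesterases probably cleave newly formed ricinoleoyl-CoA, and insect microsomes may behave differently. What she can rely on is that the sum captures both products, whichever route makes them. The comparison tells her whether the simpler readout misleads in her system. If the two ratios clearly differ, she should rank the acyl groups by acyl-CoA plus free acid.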